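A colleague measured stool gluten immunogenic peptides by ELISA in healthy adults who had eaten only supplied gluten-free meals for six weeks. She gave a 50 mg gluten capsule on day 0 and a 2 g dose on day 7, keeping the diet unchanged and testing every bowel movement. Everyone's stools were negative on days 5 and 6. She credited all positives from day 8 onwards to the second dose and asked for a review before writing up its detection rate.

Gluten peptides reach the stool because they partly resist digestion, and how long they keep appearing depends on the amount eaten. After gram doses or an ordinary diet, they can return following several negative days, a week or more after ingestion. When another dose is given during that period, a positive cannot be confidently assigned to it, whatever negatives came between.

Here the earlier dose was only 50 mg. Its provisional excretion window runs from about half a day to three days, so it closed some four days before the second dose. The participants' ordinary diet ended six weeks before dosing began. No recent gram-scale exposure preceded the 2 g dose, and the positives she counted fall within that dose's window alone.

Her reading is right, and she should go ahead. The detection rate is the number of participants with at least one positive after the 2 g dose divided by the number sampled. She can report it with the collection period and a binomial confidence interval. No indeterminate category or carryover correction is needed.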